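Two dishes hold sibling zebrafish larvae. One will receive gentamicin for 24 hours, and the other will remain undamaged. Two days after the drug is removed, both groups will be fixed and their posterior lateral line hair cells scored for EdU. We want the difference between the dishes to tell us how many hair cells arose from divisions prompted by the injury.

Let B be labeled hair cells from growth, R the additional hair cells from regenerative division, and f the fraction of those whose precursors replicated in EdU. Assuming similar growth, controls show B and treated larvae B + fR, so the difference is fR.

Proliferation peaks roughly 12 to 21 hours after acute injury. Starting EdU at hour 24 could thus leave f near zero, however large R is. To raise f, give both dishes 500 µM EdU throughout hours 0 to 24, then plain medium for 48 hours. This timing is inferred from limited evidence, so verify that treated counts exceed controls.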